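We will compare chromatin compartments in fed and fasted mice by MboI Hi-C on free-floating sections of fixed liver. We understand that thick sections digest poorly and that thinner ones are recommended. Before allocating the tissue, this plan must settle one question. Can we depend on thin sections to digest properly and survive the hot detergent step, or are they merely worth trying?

Thin sectioning is an established remedy for this tissue and enzyme. Although the cause of poor digestion above roughly 10 µm remains uncertain, 8–10 µm sections digest well and withstand the entire procedure, hot SDS included. Digestion will be scored on gels of de-crosslinked, MboI-treated DNA beside undigested controls. Micrococcal nuclease will play no part in that score, since it succeeds even at 50 µm. We will fix all blocks in 1% paraformaldehyde for 4 h at 17°C and proceed directly at 8–10 µm, with no thickness pilot.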